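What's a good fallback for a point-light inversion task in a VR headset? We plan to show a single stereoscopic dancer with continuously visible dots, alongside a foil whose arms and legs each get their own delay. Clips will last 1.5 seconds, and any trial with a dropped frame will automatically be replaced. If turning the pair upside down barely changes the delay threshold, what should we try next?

Most people would blame headset stutter, but replacing trials with dropped frames covers that.

I'd look at the foil, which is assembled from perfectly natural components. When both options pass as the real thing, interfering with recognition need not shrink the difference between them. Your foil may simply look like someone performing another dance, so inversion could make both dancers less lifelike without moving the threshold. You might then abandon a headset that conveys biological motion perfectly well.

That explanation is tentative, but the pattern is known for two-person fights drawn with short-lived dots. Delaying entire limbs produces about equal thresholds either way up, whereas putting a limb's own joints out of step makes inverted thresholds roughly double the upright ones. A solo dancer with permanent dots is untested, so pilot the two methods side by side.

Drop the head and use three limbs in both target and foil. Generate three delays, then shuffle that same set across the three joints of each limb. For comparison, apply one of the delays to each complete limb. Keep viewing time equal, and run separate upright and inverted staircases for both methods. If the foil is the trouble, an upright advantage should emerge with the joint-level delays, and that is the version to keep.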